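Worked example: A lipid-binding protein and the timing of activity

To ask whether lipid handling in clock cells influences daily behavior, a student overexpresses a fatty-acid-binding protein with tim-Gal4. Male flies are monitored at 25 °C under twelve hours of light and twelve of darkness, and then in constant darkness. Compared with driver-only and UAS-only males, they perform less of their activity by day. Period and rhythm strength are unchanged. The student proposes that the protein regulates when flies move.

Only one of the three genotypes makes a Gal4-driven protein. The identity of that protein is therefore confounded with the load of producing it. Under tim-Gal4, unrelated proteins can also change the day/night split and leave the free-running rhythm intact, so this phenotype need have nothing to do with lipids.

The remedy is to express lacZ and luciferase from the same driver, in lines matched for background, copy number and preferably vector and insertion site. With all outcrossed parents, there are seven genotypes. Monitor about 32 males of each concurrently for five light-dark days and at least four in darkness. For each condition, convert every fly's mean day and night activity to (D − N)/(D + N).

Comparing the reporters with their parents estimates the nonspecific shift, whose size cannot be assumed. Then test the binding protein directly against both reporters by ANOVA with Tukey's test. The proposal gains support only if it differs consistently from both and from its parents, beyond any differences among UAS-only lines. If the reporters reproduce the shift, there is no evidence of specificity.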